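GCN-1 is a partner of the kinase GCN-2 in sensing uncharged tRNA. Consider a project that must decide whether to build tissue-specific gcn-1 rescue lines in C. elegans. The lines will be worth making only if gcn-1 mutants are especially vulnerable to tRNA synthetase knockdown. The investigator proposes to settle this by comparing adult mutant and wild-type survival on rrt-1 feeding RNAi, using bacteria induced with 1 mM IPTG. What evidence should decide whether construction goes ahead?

A rescue experiment needs a phenotype to rescue, and the proposed assay could miss one. When rrt-1 bacteria are induced with 1 mM IPTG, even gcn-2 mutants die at about the same time as wild type. Their sensitivity, a lifespan roughly 10% below that of wild type, appears at 0.25 mM. The partnership between the proteins makes similar behavior plausible for gcn-1, without guaranteeing it. The most valuable change is therefore to compare the two induction levels directly.

Grow the rrt-1 clone and an empty-vector strain, and divide each liquid culture in two. Induce one portion with 0.25 mM IPTG and the other with 1 mM, then seed the plates. Place age-matched adults of both genotypes on all four preparations in parallel. Allow about 100 animals for each of the eight groups, distributed over several plates, and follow them until death.

For each genotype and dose, calculate the proportional loss of life as 1 − (mean lifespan on RNAi ÷ mean lifespan on the matching empty vector). Vulnerability means a greater loss in the mutant. Without these controls, a strain that is short-lived on any food could be mistaken for one that tolerates the knockdown poorly. Repeat the experiment with fresh cultures to establish whether any gap holds.

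Judge each dose by the separation it produces. Two curves that collapse early and together are a warning, but severe shortening is acceptable in itself. At 0.25 mM, RNAi against another synthetase gene, krs-1, costs wild type upwards of 40% of its life, and gcn-2 mutants still die sooner.

The investigator should not cancel the rescue lines on an overlap at 1 mM alone. Construction should go ahead if either dose reveals a repeatable excess loss in gcn-1 mutants, with 0.25 mM used for the rescue assays if it reliably gives the clearer difference.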